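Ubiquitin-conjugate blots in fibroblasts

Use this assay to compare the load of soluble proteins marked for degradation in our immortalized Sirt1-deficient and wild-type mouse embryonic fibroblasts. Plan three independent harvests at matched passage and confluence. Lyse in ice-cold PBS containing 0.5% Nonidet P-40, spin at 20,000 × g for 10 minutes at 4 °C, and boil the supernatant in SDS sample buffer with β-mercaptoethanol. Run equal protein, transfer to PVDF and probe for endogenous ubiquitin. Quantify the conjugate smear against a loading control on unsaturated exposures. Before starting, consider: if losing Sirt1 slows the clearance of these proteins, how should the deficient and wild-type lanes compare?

The Sirt1-deficient lanes should show a darker ubiquitin smear than the wild-type lanes, most obviously at high molecular weight. Proteins are tagged with ubiquitin before they are destroyed, so if tagging continues while removal slows, conjugates build up to a higher steady level. Their varied sizes and chain lengths produce a smear.

The lysis buffer lists no deubiquitinase inhibitor, so could chains be trimmed enough to hide the difference? Some trimming is likely, but the extracts stay cold, the spin takes only ten minutes, and boiling in SDS ends the activity. Both genotypes get the same treatment, so erasing a real excess would take nearly complete stripping or much faster loss in the deficient extract. Neither is likely with prompt handling, although adding fresh N-ethylmaleimide at about 10 mM will preserve more signal.

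Integrate the same region above free ubiquitin in each lane, divide by the loading control, and express each deficient sample relative to its matched wild type. Expect a ratio above one across the three harvests.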